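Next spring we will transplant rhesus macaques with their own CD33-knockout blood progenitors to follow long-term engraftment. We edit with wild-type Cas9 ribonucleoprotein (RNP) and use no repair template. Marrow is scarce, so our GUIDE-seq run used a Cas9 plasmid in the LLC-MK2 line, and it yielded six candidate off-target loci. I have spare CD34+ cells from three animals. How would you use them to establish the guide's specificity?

Use those cells to deep-sequence a panel containing both your six loci and the sites predicted from the rhesus genome.

It is natural to assume that days of plasmid expression expose everything a brief RNP treatment could cut. Yet GUIDE-seq records a break only when a tag is captured there, and a minor site in a kidney line may be a leading one in progenitors. You could spend your marrow on six negative results and overlook real editing elsewhere.

Here is how I would proceed.

1. Run COSMID or a similar homology tool against the rhesus assembly. Start by accepting zero to three mismatches in the 19 bases at the PAM end of the guide.
2. Design amplicons for all the matches and the original six. Budget for several dozen, and do not trim the set because a site was quiet in LLC-MK2.
3. Split one animal's cells into mock and edited portions, using exactly the enzyme, RNP dose and electroporation settings planned for transplantation.
4. Read every amplicon deeply in both portions. Real signals may lie well below one percent, so each locus needs its own background estimate.
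5. Use the other two animals to see whether weak signals recur.
6. If they do, or if any site is clearly edited, repeat with high-fidelity Cas9 and resequence the affected loci. Make sure CD33 indels and cell survival hold up. I would not rely on a truncated guide, which may fix only some sites.
7. Write down the origin of each candidate, the count examined with each enzyme, and the lowest frequency you could detect.

This advice draws on little evidence, all from human cells, and your panel will show whether prediction adds anything for this guide. Even a clean result leaves open sites outside both lists, as well as large deletions and rearrangements that short amplicons cannot reveal.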